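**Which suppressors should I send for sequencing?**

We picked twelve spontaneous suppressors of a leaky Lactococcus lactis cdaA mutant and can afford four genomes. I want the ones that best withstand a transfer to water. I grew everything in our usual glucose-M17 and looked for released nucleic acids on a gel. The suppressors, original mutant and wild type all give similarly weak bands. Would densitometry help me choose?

**Best answer:** Densitometry would mostly rank noise, because your original mutant already looks like the wild type. Cells short of c-di-AMP can hold together quite well after growth in glucose-M17, leaving a suppressor nothing visible to correct.

Maintain the collection as you do now, but run the last culture in glucose-yeast extract medium (per liter, 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4). Use a 1% inoculum, grow at 30°C without shaking, and shock at an OD600 around 0.5. Resist adding NaCl to help the mutant along, since even 0.05 M can reduce later lysis in washed cells. A salted tube of the original mutant is useful only to show what rescue looks like. Should that strain fail to grow unsalted, give every strain the lowest concentration it needs.

This behavior is documented in very few backgrounds, so confirm that your mutant now releases more than the wild type. Then sequence four suppressors whose lanes repeatedly resemble the wild type, and ignore small differences among them.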